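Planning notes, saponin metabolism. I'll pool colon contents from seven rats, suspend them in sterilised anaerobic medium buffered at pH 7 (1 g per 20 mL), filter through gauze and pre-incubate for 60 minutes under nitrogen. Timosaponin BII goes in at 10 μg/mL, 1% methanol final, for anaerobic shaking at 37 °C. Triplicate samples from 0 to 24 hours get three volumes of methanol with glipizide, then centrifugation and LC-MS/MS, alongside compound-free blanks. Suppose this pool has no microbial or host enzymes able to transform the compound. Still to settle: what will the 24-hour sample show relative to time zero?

Timosaponin BII is a furostanol saponin with a hemiketal at C-22, and such compounds can exchange that hydroxyl with methanol to give a 22-O-methyl derivative, 14 Da heavier. Methanol appears twice in this procedure, so could it cause parent loss without any enzyme?

During incubation it is only 1% of a neutral, aqueous mixture. The exchange is reversible, and that much water strongly favours the hydroxyl form. The quench brings methanol to about 75%, but substantial conversion is favoured by heat, acid or long standing in nearly dry methanol. The time-zero samples also receive the same quench, so any small conversion there should be shared and would not grow with incubation time. It will not change the comparison.

Otherwise, the compound has no easy route to breakdown. Its glycosidic bonds need glycosidases or conditions such as hot acid to cleave at a useful rate, and a day at pH 7 and 37 °C is far too mild. The C-26 glucose therefore stays on, preventing the ring closure that would give the spirostanol timosaponin AIII, and the C-3 sugar chain stays intact too. At 10 μg/mL, roughly 11 μM, this polar glycoside should remain dissolved. The methanol should recover material loosely bound to particles similarly at both times, and glipizide will correct for injection and general instrument variation.

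The 24-hour sample should therefore contain essentially the same amount of timosaponin BII as time zero. The parent-to-glipizide peak area ratio should be about 100% of its starting value, within the scatter of the triplicates, with a flat course between. No timosaponin AIII, other deglycosylated products or sarsasapogenin should accumulate. Any trace of these in the starting material will already be present at time zero, and the compound-free blanks should show only matrix background.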